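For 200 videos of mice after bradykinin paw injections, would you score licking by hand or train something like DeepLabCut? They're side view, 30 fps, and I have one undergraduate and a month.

I'd score them by hand. DeepLabCut gives you body coordinates, so you would still need to train a licking classifier and validate it against manual scores. A single side view also often hides the paw, and troubleshooting could consume your month.

Bradykinin responses are brief, so the first ten minutes usually suffice. That is about 33 hours of footage, or 50 to 70 hours of scoring, which fits a month at three hours per working day. Time the first ten videos and take a share yourself if needed.

Use BORIS, which is free, to mark bout starts and stops, with total licking time as the primary measure. Count licking and biting of the injected paw together, exclude ordinary grooming, and log time out of view separately so it isn't mistaken for no licking. Your 30 fps is plenty for bout durations.

Start by scoring ten videos together to settle the rules. Then code the filenames, shuffle the order and independently score about 20% yourself, spread across the month to catch drift. Aim for an intraclass correlation around 0.9.

Automation becomes worthwhile if this assay will be routine. In that case, try DeepEthogram, or DeepLabCut with SimBA, using your saved bout times as starting labels, and add a mirror beneath a clear floor for future recordings.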